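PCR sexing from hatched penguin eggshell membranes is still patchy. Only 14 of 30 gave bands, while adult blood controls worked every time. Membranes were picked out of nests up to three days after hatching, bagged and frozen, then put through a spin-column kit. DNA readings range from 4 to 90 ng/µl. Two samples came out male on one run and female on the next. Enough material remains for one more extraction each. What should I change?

Your likeliest problem is degraded DNA, followed by inhibitors from guano. The readings may largely reflect microbial DNA. With little intact template, the W copy can drop out, so the two inconsistent samples are probably female, although contamination is possible and both remain unresolved.

Before extracting again, test a few existing extracts neat and at 1:10, with BSA at about 0.4 µg/µl, hot-start polymerase and 40 cycles. Also spike some with blood control DNA. A failed spike or improvement on dilution indicates inhibition, which calls for dilution or cleanup. Otherwise, switch to shorter targets, ideally under 200 bp, including a W-specific assay with an internal control. Validate it on heavily diluted DNA from known males and females.

For the last extraction, select about 20 mg of clean inner membrane with visible blood vessels, which hold the chick's DNA. Mince it, digest overnight with proteinase K at 56 °C, spin out debris, add an extra wash and elute in 30 to 50 µl of warm buffer. Include a blank, and try a few samples before committing the rest.

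Run triplicates, requiring W twice for a female and three Z-only results for a male. Unresolved chicks will need feathers or blood. In future, collect membranes within a day and dry them or store them in ethanol.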